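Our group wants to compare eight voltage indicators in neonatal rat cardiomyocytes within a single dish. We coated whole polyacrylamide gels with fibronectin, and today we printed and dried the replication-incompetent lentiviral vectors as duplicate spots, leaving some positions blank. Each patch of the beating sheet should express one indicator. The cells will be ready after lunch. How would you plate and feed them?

With fibronectin everywhere, only the position of the dried vector defines each patch. That works because cardiomyocytes barely migrate and undisturbed vector appears to stay largely in place. Rinsing the gel first, or washing off unattached myocytes as you ordinarily might, could carry vector into other patches.

Hold the dishes on ice and plate today, without freezing them. Add the cells gently in complete medium to the unrinsed gel, and allow one undisturbed hour at room temperature. Then top up the medium without removing any, transfer smoothly to 37 °C and 5% CO₂, and make the first exchange at 48 hours. Established cultures can be perfused during recording.

The evidence that rinsing worsens mixing is qualitative and comes from HEK293 cells on confined islands, so check it for your myocytes. Rinse some dishes from this print run, and compare fluorescent cells divided by total cells at the blank positions with the same fraction in unrinsed dishes. Adopt a rinse only if it does better.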